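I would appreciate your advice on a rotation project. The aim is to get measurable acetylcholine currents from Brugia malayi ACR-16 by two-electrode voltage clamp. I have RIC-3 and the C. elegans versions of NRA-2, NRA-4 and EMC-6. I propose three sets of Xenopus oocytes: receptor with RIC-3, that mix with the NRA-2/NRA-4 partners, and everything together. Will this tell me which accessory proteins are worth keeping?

NRA-2 never appears without NRA-4 in your design. On this receptor, those supposed partners give less current together than NRA-2 does. Adding either NRA-2 or EMC-6 to RIC-3 gives small, noisy responses, while pools reduce or abolish them for unknown reasons. You could end up rejecting two helpers that work.

Keep your three sets, and add separate ones for NRA-2, EMC-6 and NRA-4, each with receptor and RIC-3. NRA-2 is the best supported. Inject 12.5 ng of each cRNA in 50 nL, using a single oocyte batch. On day two, test every set with 100 µM acetylcholine beside a proven relative, such as Ascaris suum ACR-16. Compare again on day three, without counting on the wait to rescue anything, then confirm the leader in another batch.

Expect even the best single helper to leave too little current for characterization. Swapping in the A. suum intracellular loop raises the NRA-2 response severalfold, though very variably, and pools still lower it. Plan to rescreen that chimera, keeping a pool only if it matches or beats the best single addition.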